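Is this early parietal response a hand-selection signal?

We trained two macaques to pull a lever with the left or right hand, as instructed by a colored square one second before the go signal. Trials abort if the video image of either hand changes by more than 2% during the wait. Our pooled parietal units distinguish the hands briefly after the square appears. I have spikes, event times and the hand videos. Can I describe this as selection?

Best answer: Not yet. Twitches below 2% can differ by instruction, and their motor commands or feedback could produce that response. For each monkey, take accepted trials and measure both hands' luminance and centroid changes from a pre-cue reference, through cue and delay. Predict the instructed hand from these using cross-validated linear discriminant analysis, and compare with shuffled labels. Where prediction succeeds, call the tuning possibly movement-related, although the link is only correlational. Your selection claim needs the response to appear in a monkey whose motion is uninformative. Even then, excluding isometric contraction takes electromyography.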